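RNase H digestion is meant to count R-loops, structures in which RNA pairs with DNA and displaces a strand: whatever gel signal disappears is scored. Some survive when the displaced strand folds into a four-stranded structure, probably because it is so stable, and these go uncounted.

Universal influenza subtyping primers have a similar gap. Validated mainly on bird viruses, they can fail on pig swabs rich in virus, probably because they fit swine lineages poorly. Both methods promise a whole class and respond to only part of it.

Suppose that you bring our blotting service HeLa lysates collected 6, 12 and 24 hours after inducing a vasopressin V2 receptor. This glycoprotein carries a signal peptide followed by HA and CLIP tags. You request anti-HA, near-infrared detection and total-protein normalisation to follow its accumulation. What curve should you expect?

Your target changes form as it accumulates, and a single probe loses track of any molecules that cease to display what it recognises. Mature receptor could be your resistant R-loop or swine lineage. If so, the curve would run low and might flatten while the true total was still climbing.

We raise this because anti-HA can miss the abundant mature, N-glycosylated form of an M3 receptor tagged this way, even on denaturing blots. Nobody knows why, and your construct may escape the problem.

Please send parental and uninduced samples too, plus one induced throughout in about 6 µM tunicamycin. We will run anti-SNAP/CLIP beside anti-HA to see whether the patterns agree. With anti-SNAP/CLIP, receptor bands should be absent from parental cells, and tunicamycin should replace the mature band with a faster one. We will plot mature plus immature signal from that blot, divided by your loading signal.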